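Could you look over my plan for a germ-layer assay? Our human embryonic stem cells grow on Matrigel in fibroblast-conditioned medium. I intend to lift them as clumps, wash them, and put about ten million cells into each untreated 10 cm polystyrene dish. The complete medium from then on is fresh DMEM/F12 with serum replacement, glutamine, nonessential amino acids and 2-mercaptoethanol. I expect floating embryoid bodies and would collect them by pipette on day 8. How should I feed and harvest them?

Keep the floating material at every feed and at harvest, because that is where your embryoid bodies will be.

Untreated polystyrene can support attachment when sparse human ES cells are kept in fibroblast-conditioned medium with continuous 10 µM Y-27632. ROCK inhibition then weakens their junctions, and they grow separately on the bottom, where collecting the liquid would miss them. Your assay recipe is unconditioned and contains no ROCK inhibitor, so that cause is absent. Your clumps should keep their junctions and round up in suspension.

Go ahead with the seeding you propose. About every two days, transfer the suspension to a conical tube with a wide-bore pipette and let the aggregates settle. Remove the spent medium, resuspend gently in fresh medium, and return them to the dish. On day 8, collect them in the same way. Then assay ectoderm, mesoderm and endoderm markers as usual, with your undifferentiated Matrigel culture as the reference. You have no need to change the dishes or add a step to recover attached cells.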